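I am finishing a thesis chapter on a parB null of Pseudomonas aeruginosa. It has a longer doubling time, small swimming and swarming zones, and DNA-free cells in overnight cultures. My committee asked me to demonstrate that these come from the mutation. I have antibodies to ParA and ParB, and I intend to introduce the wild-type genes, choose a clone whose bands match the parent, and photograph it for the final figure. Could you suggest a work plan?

Build the figure around a strain in which the mutant locus has been completely replaced with wild-type sequence. Choosing a clone by its bands is unsafe, because a single-crossover integrant can show ordinary amounts of both proteins yet retain the segregation and motility defects. Replicating plasmids can also fail, and may overproduce the proteins without induction. ParA and ParB stabilize each other, and either shortage or excess disturbs partitioning, so an imbalance too subtle for a blot is a plausible, unproven explanation.

1. Clone the wild-type region, with homology on both sides of the lesion, into a suicide vector carrying sacB.

2. Select an integrant and freeze it. Expect it to remain defective, and continue regardless of its appearance.

3. Select the second crossover on sucrose. Resolution can leave either allele, so use PCR and sequencing to establish that the mutation, vector and duplication have all gone. This revertant is your decisive strain.

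4. Culture the parent, null, integrant and revertant in the same medium, measure doubling times and sample at the same phase. Expect a few percent of mutant cells to be anucleate, with roughly twice as many in stationary phase as in exponential growth.

5. Count about 1,000 stained cells to show the defect and 5,000 or more to support full rescue. Seeing none among N cells sets a 95% upper limit near 3/N.

6. Assay swimming and swarming independently. Faster growth alone is insufficient.

7. Blot for both proteins and examine ParB by immunofluorescence. Most growing wild-type cells have two to four symmetrical foci.

If the revertant recovers, tell your committee that the defects map to the replaced region, whatever the integrant does. If it does not, look for secondary mutations. Repair cannot exclude effects on neighboring genes or ParA, which is lost in a parB null. To address ParA, include a partial deletion that retains ParB's first 90 residues and confirm that ParA persists.

The warning about integrants rests on one allele in one background, so quantify yours and report any partial rescue.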